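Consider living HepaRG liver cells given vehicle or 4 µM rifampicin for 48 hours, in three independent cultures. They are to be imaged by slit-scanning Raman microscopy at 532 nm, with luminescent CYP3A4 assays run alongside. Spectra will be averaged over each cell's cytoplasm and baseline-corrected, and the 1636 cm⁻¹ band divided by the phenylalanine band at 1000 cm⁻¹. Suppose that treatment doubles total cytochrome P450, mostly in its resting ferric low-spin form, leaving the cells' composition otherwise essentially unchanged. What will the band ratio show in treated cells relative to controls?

Let's take the two bands separately. At 532 nm we have resonance enhancement of heme, and 1636 cm⁻¹ marks the ferric low-spin state, which is the form being added. Phenylalanine reports total protein. P450 is a small part of that, so our denominator barely moves, while laser power and sampled volume largely cancel.

What doesn't cancel is any other contribution to the numerator. Oxidised cytochromes b5 and c scatter here, and baseline correction won't fully remove the shoulder of the protein and lipid band near 1655 cm⁻¹. We can write the treated-to-control ratio as (2P + B)/(P + B), where P is the original P450 signal and B is the unchanged remainder. As rough illustrations, we get 1.5 if P450 supplies half of the control band and 1.8 if it supplies 80%. To hide the rise, B would have to dwarf P, which is unlikely in P450-rich hepatocyte-like cells.

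We should also consider rifampicin, since it is coloured and present only in treated cultures. Its visible absorption peaks near 475 nm and is much weaker at 532 nm. At 4 µM, even with some cellular accumulation, it should absorb negligibly across a cell, and any broad background should mostly be removed by baseline correction. It is unlikely to rival the sharp heme band.

We therefore expect a clearly higher 1636/1000 ratio in treated cells, with the P450 contribution doubling and the measured ratio rising by less than the full twofold. Luminescence should rise too, possibly by more, because it follows the strongly induced CYP3A4 isoform.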